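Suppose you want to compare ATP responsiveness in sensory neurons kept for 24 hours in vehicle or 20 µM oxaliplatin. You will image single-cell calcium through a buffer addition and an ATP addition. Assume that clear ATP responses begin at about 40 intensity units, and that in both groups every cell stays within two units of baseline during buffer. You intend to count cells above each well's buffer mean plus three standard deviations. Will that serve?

Yes, it will. Recall what has to happen for this rule to let us down. The control must contain real responses. In one line of human iPSC-derived nociceptors, a day in 20 µM oxaliplatin causes some cells to produce calcium transients when buffer is pipetted on. Those transients widen the spread and raise the cutoff, and any agonist response below it is overlooked. In that situation, a workable answer is to cap the cutoff at a calibrated ceiling and tally the buffer responders separately.

Now look at what we assumed. No cell moves more than two units during buffer, even after the drug. The mean plus three standard deviations can therefore be only a few units, far short of a clear ATP response at 40. A ceiling placed comfortably between the noise and those responses would lie above every well's cutoff. It would never come into play, and we would count exactly the same neurons.

So calculate each well's buffer mean plus three standard deviations, count the ATP responses above it, and compare the groups as you intended.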